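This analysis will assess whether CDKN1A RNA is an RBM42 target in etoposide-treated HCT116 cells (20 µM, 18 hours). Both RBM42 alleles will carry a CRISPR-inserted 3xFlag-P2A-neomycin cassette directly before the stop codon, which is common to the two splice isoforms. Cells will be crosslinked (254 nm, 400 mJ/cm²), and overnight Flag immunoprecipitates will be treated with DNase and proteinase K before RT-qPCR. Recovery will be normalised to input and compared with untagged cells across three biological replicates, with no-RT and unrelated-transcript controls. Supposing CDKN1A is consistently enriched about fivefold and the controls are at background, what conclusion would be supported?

The main consideration is how much of the recovered RNA was bound before lysis. A dose of 400 mJ/cm² takes roughly one to three minutes to deliver, too short for a substantial change in CDKN1A expression compared with 18 hours of etoposide. It typically crosslinks only a few percent of contacts or fewer. The remaining complexes may exchange over seconds to hours, against roughly 16 hours on beads, so some signal could come from reassociation or from a bridging protein. To explain the whole result, however, association would have to arise only in the diluted lysate, depend on tagged RBM42 and spare the unrelated transcript. That is less likely than a cellular association, although it limits claims of direct contact.

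Capture capacity is another possible limit. Roughly 10⁷ cells with 10⁵ copies each would supply about 2 pmol of RBM42, whereas 5 µg of antibody is about 30 pmol. Saturation is therefore unlikely, and would tend to reduce recovery. Likewise, etoposide may raise CDKN1A RNA roughly tenfold, but input normalisation and equally treated untagged cells account for the extra nonspecific carryover.

The cassette could also alter the bait. P2A skipping is usually efficient, leaving Flag and about twenty extra residues on both isoforms, plus a minority of neomycin-resistance fusion protein. That minority would need a strong, selective affinity for CDKN1A RNA to produce fivefold enrichment, about 2.3 PCR cycles, and there is no reason to expect one.

The result would support the conclusion that CDKN1A RNA specifically associates with endogenously expressed, tagged RBM42 in etoposide-treated HCT116 cells, making it a target in the usual immunoprecipitation sense. Direct binding is plausible, but establishing it would require denaturing purification or crosslink-site mapping. The experiment would not identify the responsible isoform, or show that the association is damage-induced or regulates p21.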